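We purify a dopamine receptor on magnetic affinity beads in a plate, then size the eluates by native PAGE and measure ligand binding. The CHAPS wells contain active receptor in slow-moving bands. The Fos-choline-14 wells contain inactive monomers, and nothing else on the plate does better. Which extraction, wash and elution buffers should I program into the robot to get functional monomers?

Program extraction with 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v), then use 0.1% of each for every wash and elution. Do not step the washes toward CHAPS, however gentle that seems, because oligomers return when it dominates. Fos-choline-14 should always at least match it by weight. With Fos-choline-14 providing micelles, CHAPS can protect binding well below its own 0.5% critical micelle concentration.

These settings are established only for melatonin receptor MT1. Vary CHAPS along one row at fixed Fos-choline-14, and keep the lowest dose at which isolated monomers bind.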